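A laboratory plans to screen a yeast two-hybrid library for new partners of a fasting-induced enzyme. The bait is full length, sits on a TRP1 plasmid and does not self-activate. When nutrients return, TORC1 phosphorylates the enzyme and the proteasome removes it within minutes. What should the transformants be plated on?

The screen recognises binding only when the bait also survives in dividing cells. Wherever success has a second condition, failures of that condition pass for lack of activity. Injured rats tested on a turning rod, for example, must be willing as well as able, and refusals make recovery look worse than it is.

Here the nutrients that support colonies probably eliminate the bait, so genuine partners would never be picked. Blocking TORC1 with rapamycin is a poor escape, because a high dose arrests growth and a low one may leave degradation running.

Block the proteasome in the selective agar. To each litre at 55°C, add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS, which aids uptake. Allow three days at 30°C. The recipe is unproven at library scale, so pilot it with controls and confirm hits independently.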